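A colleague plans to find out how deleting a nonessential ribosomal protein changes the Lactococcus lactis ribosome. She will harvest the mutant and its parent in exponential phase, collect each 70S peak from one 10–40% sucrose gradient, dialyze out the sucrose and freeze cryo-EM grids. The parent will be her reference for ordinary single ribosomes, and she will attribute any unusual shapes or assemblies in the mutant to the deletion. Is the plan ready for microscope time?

The reference needs checking first. L. lactis has the long form of hibernation promoting factor (HPF), which joins ribosomes into 100S dimers. In at least one strain, the purified, dialyzed 70S fraction shows abundant dimers on grids, even when the cells were growing exponentially. Neither her harvest time nor her choice of peak guarantees monomers, and she could blame the deletion for pairs that the parent also has.

She should add these steps for both strains.

1. Freeze a screening grid after dialysis, so that the check covers the material she will actually image.
2. Count a few hundred ribosomes in uncrowded areas, where accidental neighbors are less confusing.
3. Score a pair as a dimer only if it is joined through the two 30S subunits, and confirm that contact in 2D class averages. The tally describes the grid and does not give proportions in solution.
4. If dimers are rare, use the preparation as a monomer sample and report the background.
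5. If they are common, reject it as a dimer-free reference. The first replacement to try is ribosomes from a strain lacking HPF or its C-terminal domain. She would need the ribosomal protein deletion in that same background, so that the two samples still differ by one change.

A rejected preparation may still be useful if she also wants the parent's dimer structure. She can classify its dimers together with those from that strain's stationary-phase 100S fraction and pool them if they mix across classes. That takes more imaging and picking, and it has not been shown to improve resolution.

She should book a short screening session now and commit to full data collection once the counts have settled which strains to compare.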